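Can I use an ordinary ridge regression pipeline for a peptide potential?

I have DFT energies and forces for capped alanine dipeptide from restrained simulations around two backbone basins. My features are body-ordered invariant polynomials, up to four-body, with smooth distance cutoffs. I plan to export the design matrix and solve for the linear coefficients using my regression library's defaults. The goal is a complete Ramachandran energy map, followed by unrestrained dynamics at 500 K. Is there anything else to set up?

Yes. Turn off the intercept and centering, and supply isolated-atom energies. Your features vanish when atoms separate, so the constant is your prediction for free atoms. A mean-based constant makes them as stable as the peptide, which can turn unsampled ridges on your map into troughs without any reaction. Atomic references demand a deep binding well, which probably explains their better behavior.

1. Calculate E0(Z) for isolated H, C, N and O with your DFT settings. Use their ground spin states, which are doublet, triplet, quartet and triplet, respectively.

2. Build E_bind = E_total − Σ_Z N_Z E0(Z), with N_Z the count of each element. You should see several negative eV per atom. Leave that offset in.

3. Hold the one-body terms at E0(Z) and fit energies and forces simultaneously. If you use a package that subtracts references itself, give it raw totals.

4. Put an inner cutoff on the many-body features to prevent short-range oscillations, and include low-degree pair functions for repulsion.

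5. Minimize ‖Ψc − t‖² + λ‖Γc‖², where Ψ is the weighted design matrix, t the weighted targets and c the coefficients. Make Γ diagonal, with entries approximating each feature's pth derivative. For an ACE basis, one choice is Σ(n^p + l^p) over the radial and angular indices.

6. Select λ and p using validation errors plus a few DFT torsion and stretch scans reaching outside your basins. Removing false dips is worth some force accuracy.

7. Test on new scans, then run the potential at 500 K and recompute snapshots with DFT.

Don't switch back because centering scores slightly better on a random split. That split never leaves your two basins.

Support for this choice comes from limited small-molecule scans, and the gain in hot dynamics is an inference, so step 7 matters. Expect larger errors at 500 K, and add hotter training frames if needed. Accurate dissociation energies would also need fragment data.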